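**Planning granule comparisons**

Extraction removes loosely attached material along with whatever it was meant to remove, and the gap is easily taken for biology.

Mitochondrial import assays offer one example. Proteins made in extract are precipitated and dissolved in urea to ease their entry, but strongly targeted ones can then import less well. They have probably been parted from helper proteins that the extract supplied.

Staining of Toxoplasma cysts offers another. Continuous mild detergent washes a membrane-associated protein off the rim of mature cysts far more than young ones, mimicking relocation. Nobody has established why age matters. In both examples, identical handling affects different samples unequally.

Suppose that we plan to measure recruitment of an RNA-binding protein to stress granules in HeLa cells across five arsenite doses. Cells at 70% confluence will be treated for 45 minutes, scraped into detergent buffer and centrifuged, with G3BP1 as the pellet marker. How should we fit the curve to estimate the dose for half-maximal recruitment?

A fit assumes equal recovery along the curve, but fragile samples lose more in extraction. Low-dose granules may resemble the mature cysts, with our protein lost like the import helpers. The midpoint would then come out too high.

In yeast, proteins in mild-stress foci can be absent from native pellets even when Pab1 is present, probably through lability. Limited evidence shows that crosslinking recovers them. Whether HeLa cells behave similarly must be checked before fitting.

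1. Prepare paired dishes for every dose, including zero, plus coverslips for counting foci.
2. After stress, lyse one dish natively. Give its partner 1% formaldehyde for an hour on ice, then 0.1 M glycine, before lysis. These yeast conditions may need adjusting.
3. Reverse crosslinks for 20 minutes at 95°C in sample buffer, and confirm that a cytosolic enzyme remains in the supernatant.
4. Compare each series with its own untreated control. If low doses give foci but enrichment only after fixation, fit the fixed series.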